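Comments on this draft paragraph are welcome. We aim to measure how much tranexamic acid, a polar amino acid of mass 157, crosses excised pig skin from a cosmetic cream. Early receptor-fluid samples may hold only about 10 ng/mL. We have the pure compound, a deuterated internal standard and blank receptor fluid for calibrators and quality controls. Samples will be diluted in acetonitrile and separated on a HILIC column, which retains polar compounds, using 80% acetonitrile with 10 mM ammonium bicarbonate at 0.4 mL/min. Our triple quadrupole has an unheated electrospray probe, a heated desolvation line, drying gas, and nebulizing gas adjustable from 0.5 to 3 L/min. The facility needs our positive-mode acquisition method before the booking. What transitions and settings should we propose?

The natural starting point is protonated tranexamic acid at m/z 158, losing ammonia and water to give 123, then carbon monoxide to give 95. But that assumes the compound reaches the first quadrupole as 158, and you haven't yet seen its spectrum in this eluent.

How might it arrive as something else? Bicarbonate can turn primary amines into carbamates, though those should mostly revert in the heated line. Receptor-fluid salts could give sodium adducts or suppression, but HILIC offers some separation, and your matched calibrators and deuterated standard should expose or correct that.

Solvent clustering is harder to dismiss. I know that protonated primary amines hold acetonitrile well, and this one sits across a trans-substituted ring from its carboxyl group, so the molecule cannot easily fold to solvate its own charge. You are spraying 80% acetonitrile at 0.4 mL/min from an unheated probe. Much of the signal could therefore arrive at 199. The desolvation line may strip the adduct, but I wouldn't stake diluted 10 ng/mL samples on it, and an internal standard cannot restore lost counts.

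Would maximum nebulizing gas solve that? It makes finer droplets, but it also increases evaporative cooling at an unheated tip, with a buffer that is poorly soluble in acetonitrile. The highest flow could give a weaker or less steady spray, so I can't assume the usual setting is best.

I think 158 will be visible, but losing the early samples to poor desolvation is a real risk. I'd propose 158 to 95 as the provisional quantifier and 158 to 123 as qualifier, at roughly 15 and 10 eV. Start near 4.5 kV, with the line at 250 °C, drying gas at 15 L/min and nebulizing gas at 2 L/min. Also include 199 to 158 and 199 to 95, with all channels shifted appropriately for your deuterated standard. Open the booking by stepping the nebulizing gas across its range with repeat injections of the low calibrator under the real chromatographic conditions, and keep the transition and flow giving the best reproducible signal-to-noise ratio.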